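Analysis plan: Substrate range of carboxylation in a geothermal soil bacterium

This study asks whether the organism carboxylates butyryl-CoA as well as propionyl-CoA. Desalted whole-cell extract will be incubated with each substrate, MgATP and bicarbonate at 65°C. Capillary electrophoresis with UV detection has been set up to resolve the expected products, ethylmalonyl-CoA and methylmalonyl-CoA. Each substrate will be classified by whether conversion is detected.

The primary endpoints will be the products' own free acids, ethylmalonate and methylmalonate. Hydrolysis in heated extract could erase either thioester peak without further metabolism, making an accepted substrate appear unused.

Reactions will therefore contain [¹³C]bicarbonate. Timed samples will be dried without hot acid, treated with MTBSTFA and analyzed by GC-MS against authentic standards. A positive call requires label above natural abundance that increases over time and depends on ATP and the acyl-CoA. Calls will be qualitative. Because extending this to ethylmalonate is an inference, we will check that spiked ethylmalonyl-CoA releases it.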